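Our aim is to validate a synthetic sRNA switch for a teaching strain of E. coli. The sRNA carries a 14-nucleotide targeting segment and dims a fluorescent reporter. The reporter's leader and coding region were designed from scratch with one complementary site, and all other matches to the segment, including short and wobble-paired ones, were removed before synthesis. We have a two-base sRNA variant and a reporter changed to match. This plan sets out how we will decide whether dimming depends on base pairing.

Cross the two existing reporters with empty vector, original sRNA and variant sRNA, and measure all six combinations in independent cultures. This ordinary design is sufficient. Repairing a single site can mislead when the mutated sRNA segment has a second partner on the same message, which stays mismatched. Our transcript was built with every other match removed, so there is no additional site to repair.

We will subtract background fluorescence and normalise to cell density. Fold repression will be the empty-vector signal divided by the signal with sRNA, calculated separately for each reporter because the substitutions may alter basal translation.

We will conclude that dimming depends on pairing if each reporter is repressed by its matching sRNA and largely escapes the mismatched one. That outcome will complete the test without further constructs. If the matched variants fail to restore repression, we will check whether the variant sRNA accumulates and whether either RNA misfolds, and then consider whether the intended duplex fails to form or the dimming is indirect.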